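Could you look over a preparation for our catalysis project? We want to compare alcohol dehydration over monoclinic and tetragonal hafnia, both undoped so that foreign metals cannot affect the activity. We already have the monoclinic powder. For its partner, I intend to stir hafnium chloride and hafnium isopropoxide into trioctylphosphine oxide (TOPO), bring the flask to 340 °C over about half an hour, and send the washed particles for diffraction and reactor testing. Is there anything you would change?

You would end up comparing two monoclinic catalysts, because warming that mixture gradually produces monoclinic rods. They probably nucleate before the flask reaches its set point. Instead, preheat 10 g of degassed TOPO under argon to between 340 and 390 °C. Blend 2 mmol of each dry precursor in a glovebox, then pour the blend in all at once against flowing argon, with rapid stirring, a shield and hood ventilation. Both ends of that range give tetragonal dots, and the hotter end makes them slightly smaller. Verify the phase again after removing the ligands.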